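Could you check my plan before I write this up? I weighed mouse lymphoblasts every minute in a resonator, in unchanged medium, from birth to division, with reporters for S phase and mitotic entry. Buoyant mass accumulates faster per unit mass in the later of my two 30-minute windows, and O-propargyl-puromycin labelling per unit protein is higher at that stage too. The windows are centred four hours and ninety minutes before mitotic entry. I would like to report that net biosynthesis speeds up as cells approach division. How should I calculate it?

Go ahead with ordinary slope fits, and read the result as a change in net biosynthesis. Such slopes can mislead when a window includes early mitosis, because cells then swell and accompanying solutes can register as mass, even while translation rises. That would call for reweighing with swelling inhibited and checking that the inhibitor spares translation. Your later window closes 75 minutes before mitotic entry, so mitotic swelling has not begun and cannot contribute. You do not need an inhibitor arm.

1. Align every trace to its own mitotic entry and extract the two windows you have already chosen. Use the S phase reporter to record the stage that each window covers.
2. Remove readings with clear technical faults, such as two cells passing together, using the same rule in both windows. Check your calibration and blank records for drift.
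3. Fit a straight line to mass against time in each window, and inspect the residuals for jumps or curvature.
4. Divide each slope by the mean mass in its window. Bigger cells tend to add more mass per minute, and this step keeps size alone from looking like acceleration.
5. Divide the later normalised rate by the earlier one for each cell. Pairing in this way lets each cell serve as its own reference.
6. Plot all the ratios and report their mean with a confidence interval, allowing for cells that came from the same culture or lineage. An interval lying above one supports your claim.
7. Present the labelling alongside, with background subtracted and stages matched to your windows. Expect agreement in direction without requiring equal percentages, since labelling reports translation while mass reflects everything gained minus everything lost.

In the paper, describe this as faster net biosynthesis in late interphase, and state the window times. The word "net" matters because material that the cell makes and secretes is not weighed.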